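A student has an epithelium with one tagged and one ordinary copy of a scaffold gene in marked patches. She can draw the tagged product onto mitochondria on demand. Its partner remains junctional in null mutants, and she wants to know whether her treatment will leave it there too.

Fix immediately after induction, then hourly, and measure cytoplasmic partner outward on every side of each patch.

**Won't the ordinary copy protect the junctions?** It may not, because abrupt extraction can disrupt shared complexes. Evidence covers only one scaffold, so she should vary the copy ratio.

**Why hurry, given the mutant result?** Mutants may have adapted. Acute release can still occur, then disappear within an hour.

**Which cells provide her reference?** She should use cells where the profile reaches baseline, since release can extend into untagged neighbors.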